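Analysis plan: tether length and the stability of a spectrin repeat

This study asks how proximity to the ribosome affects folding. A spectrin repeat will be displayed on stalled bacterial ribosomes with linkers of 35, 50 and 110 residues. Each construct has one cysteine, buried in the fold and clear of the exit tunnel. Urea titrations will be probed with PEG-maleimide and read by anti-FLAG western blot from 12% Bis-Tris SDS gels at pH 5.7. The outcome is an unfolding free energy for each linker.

Band assignment will precede all densitometry. Despite denaturation in SDS, peptidyl-tRNA can migrate further when the sample has previously been held at intermediate urea concentrations. A common box height could therefore create errors that vary with urea and pass for a linker effect. Because this behaviour has been characterised in only one protein system, we will assume nothing about its magnitude, its concentration range or its reversal at high urea.

For each linker, we will run a titration with no labelling reagent, together with portions treated with RNase A after incubation. If the treated portions align at the free-chain position, displacement of the untreated band will be classed as tRNA-dependent. It will not be reported as cleavage, release or a folding transition. Misaligned digests will prompt checks for incomplete digestion, proteolysis and gel distortion before analysis continues.

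Measurement samples will equilibrate for at least two hours at 10 °C, react with 2 mM PEG-maleimide for ten minutes, and be quenched with excess DTT. Boxes will follow the assigned species in each lane. A displaced band will be retained provided it is resolved from its neighbours. Folding will be inferred solely from f = labelled/(labelled + unlabelled), using exposures in the linear range.

The model will be f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT] and T = 283 K. We will estimate the folded baseline a, amplitude b and midpoint C, and report mC as the unfolding free energy. Only concentrations below about 3 M will enter the fit unless ribosome integrity is independently confirmed, since peptidyl-tRNA can outlast ribosome dissociation. This restricted range requires fixing the denaturant dependence m at the isolated repeat's value, which we assume is unchanged by tethering.

Two checks will support the comparison. Labelling of the isolated repeat should reproduce its stability by circular dichroism, and the longest-linker complex should approach that stability.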